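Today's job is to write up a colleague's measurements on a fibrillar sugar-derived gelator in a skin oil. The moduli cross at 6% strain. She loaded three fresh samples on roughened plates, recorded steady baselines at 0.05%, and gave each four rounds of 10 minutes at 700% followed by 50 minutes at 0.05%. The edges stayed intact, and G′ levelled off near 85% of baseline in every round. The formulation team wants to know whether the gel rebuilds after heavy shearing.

My first question is whether the gel was deformed hard enough for its recovery to mean much. Fibrillar gels can flow at 100% strain and heal almost fully, probably because much of the network survives, while recovering very little after several hundred percent. Had she stopped shortly beyond the crossover, I would need more measurements.

She used 700%, though, which is already the severe test I would have requested. The samples were fresh, so there is no earlier shear history to untangle, and the roughened plates and intact edges give me no reason to suspect slip or lost material. I can take the result at face value.

I'll calculate 100 × recovered G′ / original G′ for each round, then give the mean and spread across the three loadings. The modulus had levelled off, so the rests were long enough.

My summary will say that the gel regains about 85% of its stiffness within 50 minutes after 10 minutes at 700% strain, and does so through four cycles. I'll attach the remaining instrument settings and send it today.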